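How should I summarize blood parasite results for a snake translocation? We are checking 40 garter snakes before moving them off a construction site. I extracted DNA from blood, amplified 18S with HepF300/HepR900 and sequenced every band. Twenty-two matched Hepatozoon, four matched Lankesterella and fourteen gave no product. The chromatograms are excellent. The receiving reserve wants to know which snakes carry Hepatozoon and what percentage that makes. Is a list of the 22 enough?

Retest the four Lankesterella snakes before sending the list, and meanwhile mark them "Lankesterella present, Hepatozoon undetermined." Your primers were designed for Hepatozoon, but in a mixed infection they favor eimeriorinids such as Lankesterella and Schellackia. That product can dominate so completely that a snake carrying both gives an excellent single chromatogram. With Hepatozoon this common, any of the four could have it.

Run their extracts with hemogregarine-specific primers, such as the HEMO pair, or by melt-curve qPCR. Gamonts on a blood smear also establish hemogregarine infection. A blank smear can miss a light infection, so write "not detected" only after a negative independent molecular test.

Until then, report detected prevalence from positives/total to (positives + unresolved)/total. For you that is 22/40 to 26/40, or 55–65%. Conventional PCR also misses light infections, so use qPCR on all 40 if you can.

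The evidence for this primer preference is limited, and its strength is unmeasured. You can check it by amplifying and sequencing known mixtures of the two parasites' DNA.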